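When a readout moves, what else might have moved it? In cholera bacteria, a gene used to report iron starvation switches on when export pumps are deleted. Yet other iron-responsive genes stay quiet. The deletion triggers a stress response that independently drives the reporter.

Or take malaria drugs, scored by counting parasites left in liver cells. At doses that injure those cells, counts often rebound, possibly because removing damaged parasites takes a healthy host. In the first case, and perhaps the second, the intervention has its own influence on a step between event and measurement.

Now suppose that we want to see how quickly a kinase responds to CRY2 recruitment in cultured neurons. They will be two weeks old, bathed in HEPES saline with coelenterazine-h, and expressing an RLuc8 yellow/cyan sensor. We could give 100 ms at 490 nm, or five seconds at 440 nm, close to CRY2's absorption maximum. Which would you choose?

Our intervention is light, and the intervening step, like gene expression or parasite clearance, is the luciferase reaction. Those examples cannot tell us the direction of error. We have to know that, in HeLa cells, the 440 nm exposure suppresses cyan for up to two minutes and pushes the ratio upward. Our neurons might therefore seem to respond instantly.

Choose 490 nm for 100 ms, with a narrow band and roughly 55 µW/cm². That activates signaling without the artifact in HeLa cells. For neurons, check both halves of the claim: red-tagged CRY2 should relocate, and sensor-only cells flashed in substrate should keep a constant ratio.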